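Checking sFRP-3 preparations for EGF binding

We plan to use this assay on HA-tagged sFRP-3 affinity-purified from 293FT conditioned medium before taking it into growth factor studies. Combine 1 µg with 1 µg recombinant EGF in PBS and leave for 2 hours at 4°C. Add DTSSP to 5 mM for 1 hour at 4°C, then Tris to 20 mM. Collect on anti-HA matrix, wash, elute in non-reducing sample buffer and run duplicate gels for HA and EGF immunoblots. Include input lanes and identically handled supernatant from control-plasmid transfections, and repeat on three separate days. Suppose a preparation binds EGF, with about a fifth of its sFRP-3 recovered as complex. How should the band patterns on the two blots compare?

If this assay misled you despite clean controls, the likeliest culprit would be the crosslinking step. The control supernatant shows that EGF doesn't stick to the matrix or to captured contaminants, but it contains no tagged protein to which EGF could be joined by chance. Assuming a volume of 50 to 100 µl, though, you have roughly 0.3 to 0.5 µM sFRP-3 and 2 to 3 µM EGF. Random collisions at those concentrations should give at most a trace of product, even with 5 mM DTSSP, and are unlikely to convert a fifth of the sFRP-3.

The opposite failure would be a real complex that goes undetected because DTSSP has modified an epitope or the link has broken. The HA tag has no lysines, and non-reducing elution preserves both the crosslinker's disulfide and EGF's folded epitopes. Your 1 µg of sFRP-3 is roughly 25 pmol, so a fifth in a 1:1 complex carries about 30 ng of EGF before handling losses. Even split between two gels, that should be detectable, so epitope masking would have to be severe to erase it.

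You should therefore see two bands on the HA blot: a strong one for free sFRP-3 at roughly 35 to 40 kDa, and a weaker one about 6 kDa higher, with around a quarter of the main band's intensity. Glycosylation and crosslinker modification may broaden them enough that the upper band looks like a shoulder. The EGF blot should show a band aligned with that upper HA band, and nothing at the position of free sFRP-3. Free EGF should appear near 6 kDa in the input but be largely absent from the eluate, apart from any bound EGF that escaped crosslinking. The control pull-down should lack both bands. Compare positions between the blots, since intensities from different antibodies aren't comparable.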